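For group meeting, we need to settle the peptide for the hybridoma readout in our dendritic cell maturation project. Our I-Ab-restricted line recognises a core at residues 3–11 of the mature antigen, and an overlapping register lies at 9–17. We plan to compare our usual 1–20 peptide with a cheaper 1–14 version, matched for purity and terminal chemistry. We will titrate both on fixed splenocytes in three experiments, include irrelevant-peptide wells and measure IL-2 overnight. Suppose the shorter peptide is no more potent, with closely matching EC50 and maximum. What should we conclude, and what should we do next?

The reason to expect a gain from 1–14 is that it keeps our 3–11 core while destroying the 9–17 register, which might otherwise occupy I-Ab in a form the hybridoma cannot see. If that competition were consuming most of the long peptide, the short one should shift the curve to the left. Matching curves would therefore suggest that competition costs us little here. They would not show that the second register never binds, since modest occupancy could disappear within the error of an EC50.

Could we be looking at two effects that cancel? Truncation might remove a competitor and also lose a helpful flank. But 1–14 keeps the same N terminus and three residues beyond the core, which should cover the flanking contacts that usually matter. We cannot exclude cancellation, though it seems unlikely and would not alter which peptide we buy. Saturation could conceal a difference at the top dose, but hardly across full titrations with matching midpoints. Purity and terminal chemistry are matched, the irrelevant peptide covers nonspecific IL-2, and three experiments make a lucky agreement improbable.

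What fixed splenocytes cannot tell us is how the peptides behave after uptake. Live dendritic cells can trim and edit them, and those activities change with maturation, so there is some risk that the two would diverge. Yet we are using peptide to supply a ready-made epitope, and the version with only one intact register should be, if anything, easier to interpret. That uncertainty would matter mainly if we pooled old and new measurements, whereas our maturation comparisons will use the same peptide on both sides.

We should conclude that the two are functionally equivalent in this assay and adopt the cheaper 1–14 peptide at the molar dose our titration supports. Mapping register occupancy would not change that choice, so we can move straight on to the maturation experiments.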